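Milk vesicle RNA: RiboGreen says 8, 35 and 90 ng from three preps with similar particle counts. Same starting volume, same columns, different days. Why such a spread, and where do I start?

My best bet is variable carryover of non-vesicle material, but start by rereading all three RNAs on one plate, since that is the quickest thing to exclude. Use a fresh low-range curve, duplicates and two dilutions, and spike a known amount of standard into an aliquot of each.

- If the spread persists, suspect casein, fat globule material or cell debris, which carry RNA. Particle counts cannot distinguish vesicles from casein micelles. Compare protein per particle and casein bands on a gel. Remove cells and fat before freezing, and standardise milk source, storage and casein removal.
- If purity looks similar, suspect extraction recovery. Extract one prep in triplicate with a synthetic RNA added to the lysis buffer, then measure it by qPCR. Uneven recovery calls for less input or more lysis reagent.
- If DNase lowers the high readings, you were measuring DNA, which RiboGreen also detects. Add a routine DNase step.
- If the spread vanishes or the dilutions disagree, the assay is responsible. Use an extraction blank and dilute out any interference.

For the next attempt, split one batch of cell-free skim milk into aliquots and process them on three days. Agreement points to differences in the original milk, while continued scatter points to handling. If purity remains the problem, add a density gradient.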